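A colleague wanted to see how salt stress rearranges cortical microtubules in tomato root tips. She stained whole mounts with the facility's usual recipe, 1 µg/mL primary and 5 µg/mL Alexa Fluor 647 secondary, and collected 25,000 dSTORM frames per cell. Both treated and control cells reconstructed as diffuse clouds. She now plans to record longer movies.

Longer movies are unlikely to help, because the probable fault is excess secondary. In intact roots, ordinary doses create out-of-focus glow and overlapping blinks that defeat single-emitter fitting. She should leave the primary alone and stain fresh roots with 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. The right dose gives the best localization precision while filaments remain unbroken, probably near 0.04-0.1 µg/mL. That range comes from Arabidopsis and has not held in every lab, so she should verify it on untreated tomato roots before assessing salt effects.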